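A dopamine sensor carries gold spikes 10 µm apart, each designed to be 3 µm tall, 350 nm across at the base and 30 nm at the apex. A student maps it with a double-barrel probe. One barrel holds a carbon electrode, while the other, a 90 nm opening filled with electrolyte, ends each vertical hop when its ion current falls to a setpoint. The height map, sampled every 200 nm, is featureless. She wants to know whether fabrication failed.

**1. Shouldn't intact spikes appear as broadened peaks?**

That prediction assumes that every surface stops the probe. Here the wall angle from vertical is arctan[(350 − 30)/(2 × 3000)], about 3°, and the apex is far smaller than both opening and pixel. Such walls hardly restrict the ion current, so the probe may descend to the floor and miss all 3 µm. The map cannot show whether fabrication failed.

**2. How should she measure instead?**

She should incline both the probe and its hopping axis so that the opening faces the walls more squarely. At θ = 35° above the substrate, hops must exceed H/sin θ, about 5.2 µm for height H. Heights then follow from w sin θ + u cos θ, with w pointing back along the probe and u perpendicular and upward.

**3. What would make the result trustworthy?**

Evidence for this disappearance is limited, with no established critical angle, and sideways contact remains possible. She should try her settings on an array verified by electron microscopy, then inspect it for damage.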